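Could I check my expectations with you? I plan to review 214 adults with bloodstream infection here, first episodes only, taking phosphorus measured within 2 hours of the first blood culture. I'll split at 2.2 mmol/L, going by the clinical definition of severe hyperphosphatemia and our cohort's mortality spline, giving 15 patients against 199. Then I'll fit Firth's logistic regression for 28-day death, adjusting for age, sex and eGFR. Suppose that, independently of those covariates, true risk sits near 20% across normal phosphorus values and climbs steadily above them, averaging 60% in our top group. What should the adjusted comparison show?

Let me start with the counts. At 60% risk, you would expect about 9 deaths among the 15 patients. The other 199 include some with moderately raised phosphorus, so their mortality should sit a little above 20%, perhaps 40 to 50 deaths. Odds of 1.5 against roughly 0.25 to 0.33 give an odds ratio of about 4.5 to 6.

I do pause over the cutoff being informed by your own mortality spline, since picking a threshold from the outcomes can turn a chance bump into a finding. For that to explain your result, though, the underlying relationship would have to be flat or nearly so. Here risk truly climbs steadily, and 2.2 also has a clinical basis. Splitting at 2.0 or 2.4 would change the estimate somewhat but tell the same story. Any selection could flatter the estimate a little, while the threefold difference in risk exists regardless.

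Since you stipulate that the effect is independent of age, sex and eGFR, adjustment should preserve it, although correlation between phosphorus and eGFR may cost some precision. Firth's method will pull the estimate slightly toward 1. With only 15 patients in the top group, the interval will be wide, and an unlucky sample could miss significance.

You should expect clearly higher adjusted odds of 28-day death above 2.2 mmol/L, with an odds ratio of roughly 5 and a 95% interval of very roughly 1.6 to 16.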